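Dear colleague,

A clip with a gap of about a fifth of a millimeter is customarily placed on a pregnant rat's aorta to reduce uterine perfusion. It almost shuts off downstream flow at first. Days later the deficit looks moderate, probably because the circulation has adapted.

Something similar follows a local lesion of serotonin fibers in rat cortex. Serotonin plunges, yet can be back to normal in three months, probably as surviving neurons send out new axons. In both cases, whoever waits measures the recovery and underrates the original disturbance. Keep that in mind as we turn to your project.

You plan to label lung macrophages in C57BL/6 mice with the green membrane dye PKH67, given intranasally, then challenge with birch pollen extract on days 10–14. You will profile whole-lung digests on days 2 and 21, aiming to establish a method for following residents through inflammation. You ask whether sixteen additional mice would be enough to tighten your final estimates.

Your last harvest comes a week after the stimulus stops, long enough for a disturbance to settle. It resembles the delayed flow reading and the three-month assay, and more replicates would only describe the aftermath more precisely. With the related dye PKH26 and house dust mite, dendritic cells can become labeled temporarily during challenge, possibly by swallowing labeled cells. I can only suspect this with your dye, strain and allergen, but you could end up endorsing a label that misidentifies residents just when inflammation is strongest.

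Put those sixteen mice inside the challenge period, when macrophage turnover is greatest. Days 11 and 14 are reasonable first guesses. On each, take four labeled pollen-exposed mice, three labeled saline controls and one pollen-exposed mouse without dye. Define dendritic cells with the help of CD64 and MerTK, since monocytes and granulocytes may stay negative regardless. Measure interstitial macrophage labeling on day 2, and don't reject the method for it. If the label is specific, dendritic cells should remain near control levels on both days. Otherwise, tighten their exclusion and stop using dye alone as evidence of residency.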